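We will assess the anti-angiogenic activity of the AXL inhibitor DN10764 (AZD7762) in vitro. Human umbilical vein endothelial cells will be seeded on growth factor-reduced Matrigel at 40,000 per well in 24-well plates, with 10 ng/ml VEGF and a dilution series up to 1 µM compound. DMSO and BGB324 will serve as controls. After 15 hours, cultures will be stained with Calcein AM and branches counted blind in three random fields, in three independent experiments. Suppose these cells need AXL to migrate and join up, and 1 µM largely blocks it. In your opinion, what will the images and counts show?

Endothelial cells on Matrigel form networks within hours, mainly by moving, elongating and joining, with little need for division. If these steps require AXL, blocking it should leave the cells unable to connect.

Killing the cells would also remove the network, so I considered whether the two outcomes could be confused. That would require extensive death within 15 hours at 1 µM or less. The compound's checkpoint kinase activity chiefly threatens replicating cells, and these cultures divide little and receive no DNA-damaging agent. Moreover, Calcein AM labels only cells with active esterases and intact membranes, so widespread death would be evident as lost fluorescent cells in the very images being scored.

I expect DMSO wells to show a connected, brightly stained polygonal mesh. As the dose rises, cords should become shorter and more broken, until at 1 µM the fields contain mostly live, green cells lying singly or in small clumps. BGB324 should act similarly at an effective dose. Branch counts should fall with concentration to well below control values, reflecting inhibited tube formation.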